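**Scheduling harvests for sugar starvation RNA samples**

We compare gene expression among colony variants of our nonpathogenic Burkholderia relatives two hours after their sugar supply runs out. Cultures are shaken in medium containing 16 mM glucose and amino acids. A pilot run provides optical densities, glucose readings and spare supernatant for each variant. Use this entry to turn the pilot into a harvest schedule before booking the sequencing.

Time each harvest from the exhaustion of glucose and its oxidation products together. These bacteria can convert glucose to extracellular gluconate and feed on it later, so a harvest timed from glucose alone may capture gluconate use instead of starvation.

1. **Include every variant, whatever its annotation says.** Conversion can occur with no glucose dehydrogenase assigned, and even isogenic variants can differ widely.

2. **Collect uninoculated medium and replicate cell-free supernatants from early growth through stationary phase.** Sample closely around glucose depletion, because peak times differ. Extend the pilot if necessary, since gluconate may persist for a day or more.

3. **Measure glucose and gluconate in the same samples.** Use separate enzymatic assays or proton NMR with an internal standard, because glucose assays miss gluconate. Check for 2-ketogluconate, which some species also release. Gluconate may reach roughly a third to nine tenths of the supplied glucose, but the evidence for that range is limited, so it cannot replace measurement.

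4. **Calculate S = glucose + gluconate + any 2-ketogluconate, in mM.** Each has six carbons, so sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. If a flask held no glucose and 12 mM gluconate, it would have consumed just 24 of its original 96 mmol/L.

5. **Plot each compound and S against growth.** Use replicate variation to judge when S starts falling and when it becomes indistinguishable from zero, so that noise does not set the schedule.

6. **Check biomass against all carbon removed.** Amino acids also support growth, and some consumed carbon is respired or secreted. Sugar exhaustion need not mean that all carbon is gone.

7. **Schedule each variant's harvest two hours after its S reaches zero.** This puts the variants at comparable stages. Use glucose alone for later runs only if oxidation products were negligible throughout that variant's pilot under the same conditions.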